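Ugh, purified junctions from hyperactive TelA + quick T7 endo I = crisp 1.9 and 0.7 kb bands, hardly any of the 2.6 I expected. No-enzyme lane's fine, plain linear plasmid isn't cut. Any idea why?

Most likely T7 endo I is cutting all four strands. Since 1.9 and 0.7 add up to 2.6, you're probably seeing the individual arms. These usually dominate when the junctions come from hyperactive TelA at a perfect inverted repeat, even in a quick digest, so with your clean controls this fits a real junction. The site's symmetry may be responsible, but that's unproven.

If you need the two-arm products, for example to read pairing orientation, I'd test these possibilities in order:

1. There's too much enzyme for the purified junction. Normal resolution leaves nicked duplexes, and T7 also cuts opposite nicks, which your linear control can't reveal. Try your current dose and 10, 100 and 1,000-fold dilutions, sampling at 1 and 5 minutes straight into 25 mM EDTA and 0.5% SDS, final. Look for 3.8 and 1.4 as well as 2.6, since sites pair in either orientation. If these appear and then give way to single arms, you have your answer. Working at room temperature makes any window easier to catch.

2. The junctions are already nicked. Hyperactive TelA may leave strands unligated, so the junction holds together in your no-enzyme lane but sheds arms on the first T7 cut. Run undigested material on an alkaline gel, where intact strands should be full length and nicks give 1.9 and 0.7 kb strands. If so, shorten the TelA reaction or use less protein.

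3. The structure is a cruciform within the palindromic TelA site. Cutting across its base gives 1.9 and 0.7 after linearisation, at any dose. This mainly applies if the DNA was still supercoiled when T7 went in, in which case linearise first so that cruciforms retract.

Leftover TelA would also give these sizes, but your no-enzyme lane excludes that provided it had the same buffer and incubation.

In the dilution series, aim to leave some junction uncut, since chasing complete digestion favours the second cut. A linear plasmid treated with a nicking enzyme makes a useful control for finding a dose that spares nicks. Don't rely on making the site's centre asymmetric, as single arms can still dominate. If the strands are intact but no dose works, try RuvC, which is more junction selective, although it needs its preferred sequence within reach of the branch point.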